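Blocking the late sodium current is meant to reveal how much it lengthens a heart cell's action potential. Use ranolazine on mouse cells, though, and the action potential grows longer even as the current shrinks, probably because other currents are affected. So proving that a drug reaches its target doesn't prove that the target explains the outcome.

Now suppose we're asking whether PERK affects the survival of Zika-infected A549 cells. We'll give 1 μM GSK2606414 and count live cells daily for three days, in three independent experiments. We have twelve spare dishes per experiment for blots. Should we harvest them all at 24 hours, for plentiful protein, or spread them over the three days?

Our drug stands where ranolazine stood, PERK is the sodium current, and the other stress sensors are the other currents. Now for something you couldn't deduce. In these cells, the drug partly lowers IRE1α phosphorylation at 48 and 72 hours, but not at 24. We don't know why. An early harvest would look selective, and you'd hand PERK a late survival effect that IRE1α might share.

So spread the dishes, four a day: mock and infected, with and without drug. Blot phosphorylated and total IRE1α alongside PERK every time. Don't substitute ATF4 or spliced XBP1, which die away while the sensors stay phosphorylated. And since titration doesn't pull the effects apart here, follow any fall in both sensors with a PERK depletion experiment.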